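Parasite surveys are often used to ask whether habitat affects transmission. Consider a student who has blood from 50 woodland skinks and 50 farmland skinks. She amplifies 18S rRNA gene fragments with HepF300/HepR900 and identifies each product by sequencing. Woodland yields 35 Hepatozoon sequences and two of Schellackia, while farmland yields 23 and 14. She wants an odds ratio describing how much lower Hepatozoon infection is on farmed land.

An odds ratio requires that infection be equally detectable in both habitats. Here it may not be. In a host carrying both genera, this primer pair tends to amplify Schellackia at the expense of Hepatozoon, which can leave no mark on the sequence. A habitat rich in Schellackia will then appear poor in Hepatozoon.

Each Schellackia read is therefore treated as unresolved for Hepatozoon. With P positives and U unresolved among N hosts, detected prevalence runs from P/N to (P+U)/N. This gives 70–74% for woodland and 46–74% for farmland, so the whole contrast could disappear.

The student should assay all 16 unresolved skinks by hemogregarine-specific PCR or melt-curve qPCR. A smear showing gamonts is acceptable positive evidence, but a score of "not detected" requires a negative independent molecular result. Only then should she calculate the ratio. If resources allow, qPCR of all 100 is better, because conventional PCR also misses light infections.

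Support for this amplification bias rests on few animals. Its strength in a given laboratory can be checked with prepared mixtures of the two templates.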